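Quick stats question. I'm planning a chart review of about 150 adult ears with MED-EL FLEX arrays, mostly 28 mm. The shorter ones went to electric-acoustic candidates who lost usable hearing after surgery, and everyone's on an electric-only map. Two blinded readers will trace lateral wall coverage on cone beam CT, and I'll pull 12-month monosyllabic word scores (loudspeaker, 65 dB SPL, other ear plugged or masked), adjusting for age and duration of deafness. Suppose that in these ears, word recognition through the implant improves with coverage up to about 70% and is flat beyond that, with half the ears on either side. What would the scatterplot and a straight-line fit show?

The first consideration is whether ears with shorter arrays differ in something besides coverage. They were chosen for their low-frequency hearing, and any that survived could contribute during loudspeaker testing, lifting the left side of the plot. That would require speech at 65 dB SPL to be usefully audible without amplification. These ears have lost usable hearing and use electric-only maps, and the other ear is plugged or masked, so the acoustic contribution should be negligible.

Former electric-acoustic candidates might also have healthier nerves or less auditory deprivation. This could soften the rise, but they are a minority, duration of deafness captures part of the difference, and variation in cochlear size spreads coverage among the 28 mm ears too. Their advantage would have to rival the coverage effect itself to erase it, and nothing given suggests that.

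The scatterplot should therefore show a broad cloud whose centre rises until about 70% coverage and then levels off. A straight-line fit will have a positive slope, roughly half that of the rising segment if coverage is spread fairly symmetrically around the bend. It will overpredict at both extremes and underpredict near 70%, leaving a shallow arch in the residuals and wrongly implying continued gains beyond the plateau. Because word scores vary widely between ears, the correlation will probably be modest and the bend may be hard to see by eye. A segmented fit or simple spline would describe the relationship better.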